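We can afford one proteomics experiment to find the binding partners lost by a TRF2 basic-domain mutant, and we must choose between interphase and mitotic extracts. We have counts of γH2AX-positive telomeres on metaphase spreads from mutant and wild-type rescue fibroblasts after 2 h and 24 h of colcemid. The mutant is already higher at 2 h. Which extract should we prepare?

A spread's count is I + M(t), where I is inherited damage and M(t) is mitotic damage by time t. Normally M stays near zero for about four hours, so the 2 h count equals I. One TRF2 substitution can apparently shorten that lag, leaving two unknowns in I + M(2).

Before choosing, score untreated interphase nuclei and calculate mutant minus wild-type rescue, confirming that knockdown alone raises counts and rescue lowers them. No interphase excess indicates accelerated mitotic deprotection, favoring mitotic extracts. An excess supports interphase extracts, without excluding an additional mitotic defect.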